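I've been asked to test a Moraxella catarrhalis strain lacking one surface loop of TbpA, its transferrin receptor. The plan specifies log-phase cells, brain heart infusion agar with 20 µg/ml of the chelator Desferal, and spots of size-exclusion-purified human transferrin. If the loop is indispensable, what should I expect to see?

I'd be breaking one mechanism and watching only the eventual product. If something else can sustain that product, the break stays invisible. I remember that lightly permeabilised, non-replicating HIV particles make DNA without their usual core stabiliser, possibly because residual membrane does its job.

My hidden support would probably be iron slipping off transferrin into other transporters, which purification doesn't prevent. So I expect normal growth, and could wrongly dismiss the loop.

Even complete loss of TbpA leaves full growth at 20 µg/ml, however clean the background. I'll plate a null mutant and wild type across 10–50 µg/ml to find where only wild type grows, likely 30–50. I'll test the loop at both extremes of that window, because the harshest plates can make something merely helpful appear indispensable.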